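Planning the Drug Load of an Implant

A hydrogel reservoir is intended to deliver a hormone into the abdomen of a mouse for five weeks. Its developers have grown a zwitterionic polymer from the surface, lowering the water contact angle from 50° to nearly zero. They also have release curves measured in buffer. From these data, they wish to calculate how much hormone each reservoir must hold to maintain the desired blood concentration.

The calculation must wait, because a fibrous capsule could slow delivery. Complete wetting suggests a micrometre-thick brush, which can roughen the gel and cause much more fibrosis than leaving it uncoated. Compare coated and bare reservoirs by profilometry. If roughness has multiplied, coat fresh reservoirs using one sacrificial initiator per ten monomers. The resulting chains, about ten units long, stay smooth and can prevent encapsulation with little change in contact angle. Verify grafting chemically. Since the animal evidence is narrow, examine capsules against bare controls before fixing the load.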